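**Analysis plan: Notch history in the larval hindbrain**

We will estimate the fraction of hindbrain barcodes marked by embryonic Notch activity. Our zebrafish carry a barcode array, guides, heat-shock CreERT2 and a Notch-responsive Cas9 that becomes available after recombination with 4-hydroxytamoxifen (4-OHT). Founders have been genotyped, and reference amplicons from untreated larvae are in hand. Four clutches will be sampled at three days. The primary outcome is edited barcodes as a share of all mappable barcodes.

One shock, or three far apart, would leave most barcodes unedited, whereas frequent pulses can roughly quadruple editing. We will therefore shock at 8 hpf (37°C, 35 minutes) and then keep embryos in 10 µM 4-OHT. From 24 hpf, individual embryos in PCR tubes (100 µl) will undergo 16 thermocycler rounds of 37°C for 25 minutes and 28.5°C for 45, with drug renewed after round four. We expect larger deletions and will report unmappable barcodes separately. Extra deaths are not expected, but prior evidence is slight, so single-shock siblings will benchmark survival and editing.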